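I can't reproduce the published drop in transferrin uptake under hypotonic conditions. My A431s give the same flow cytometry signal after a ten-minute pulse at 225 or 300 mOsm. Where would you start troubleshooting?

I'd start with a stronger shock. Going to 225 mOsm is only a 25% dilution, which A431s can probably absorb by unfolding ruffles and flattening caveolae, with little sustained rise in tension. Compare 300, 225, 150 and 100 mOsm, plus the paper's exact condition, keeping transferrin concentration constant and including a viability dye.

Next, shorten the pulse. Ten minutes gives the cells time to regulate their volume and begin recycling transferrin, both of which can hide slower uptake. Serum starve for 30 minutes, shock for one minute, then pulse with 10 to 25 µg/mL transferrin for two to three minutes at 37°C in the same hypotonic medium. Stop with ice-cold buffer.

The other likely culprit is surface signal, since flow counts transferrin stuck in stalled pits too. If you aren't already stripping it, use two cold, two-minute washes in 50 mM glycine, 150 mM NaCl, pH 3. Cells labeled on ice should then read close to background.

Run 0.45 M sucrose alongside, with a 20-minute pretreatment. If that doesn't sharply reduce the signal, fix the stripping or detection first. If it does but even 100 mOsm has no effect, check the paper's cell line and confluence, then try low-dose latrunculin A at both normal and low osmolality, because actin can keep coated pits working under tension.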